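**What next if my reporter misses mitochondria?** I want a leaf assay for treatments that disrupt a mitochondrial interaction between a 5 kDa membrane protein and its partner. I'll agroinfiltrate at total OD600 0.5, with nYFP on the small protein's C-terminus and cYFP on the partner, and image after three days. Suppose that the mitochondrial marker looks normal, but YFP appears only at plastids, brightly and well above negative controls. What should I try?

**Accepted answer:** The first thought would be failed expression, but bright complementation would show that both fusions are being made. Consider instead that your only version of this protein carries over three times its own mass at one end. Such a load can shut off one set of contacts while others keep working. People mapping DNA-binding domains face something similar: a tag can weaken a truncated protein's grip, probably by obstructing a remaining binding surface, although the untagged truncation binds well.

In your case, the obstructed surface would be a mitochondrial targeting signal. The plastid glow would make the construct seem healthy, and you might abandon a real mitochondrial interaction.

Swap the fragments first, because reciprocal pairings can both fluoresce without showing the same organelles. Run the two side by side against mitochondrial, plastid and ER markers, and don't assume that the smaller fragment must be harmless. Next, try each fragment on the small protein's N-terminus, especially if basic residues flank its transmembrane segment near the present tag. Lower the total OD600 to about 0.3, or 0.1 per strain, and titrate, as extra plastid signal can appear at higher doses. Choose your reporter only after that comparison, ideally matching it to immunolocalization of the untagged protein.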